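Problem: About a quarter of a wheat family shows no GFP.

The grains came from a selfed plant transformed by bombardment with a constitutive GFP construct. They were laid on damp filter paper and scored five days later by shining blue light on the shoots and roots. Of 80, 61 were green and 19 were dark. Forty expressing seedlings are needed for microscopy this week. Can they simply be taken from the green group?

Solution: Yes, take forty of the green seedlings and proceed. Fluorescence counts in bombarded wheat overpredict expressing seedlings when they are made on endosperm, which can glow while the embryo stays dark. Here the shoots and roots themselves were scored, so expression has already been seen where it is needed. No comparison with endosperm or allowance for mismatches is required. The dark quarter is consistent with ordinary segregation of one expressing locus: 61:19 gives a chi-square of about 0.07 against 3:1, far below 3.84.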